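A signal can survive a destructive treatment because detection depends on one small feature, whose durability may differ from the specimen's. Formalin, for example, kills bacteria and reacts with amino groups in certain of their capsules. Even so, polyclonal antibodies can still recognise the capsule. A loose one can actually stain better after fixation, probably because cross-linking stops it washing away.

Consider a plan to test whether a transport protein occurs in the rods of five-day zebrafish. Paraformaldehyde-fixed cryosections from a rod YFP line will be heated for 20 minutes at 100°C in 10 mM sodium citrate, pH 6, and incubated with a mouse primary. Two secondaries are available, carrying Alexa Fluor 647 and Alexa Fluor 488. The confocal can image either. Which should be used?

The choices are equivalent only if a preparatory step silences something that was detectable beforehand, and severity alone is no guarantee of that. Heat here takes the place of formalin, and YFP fluorescence that of the capsule's antibody sites. The resemblance is one of pattern only, and the consequence is reversed: persistence makes the capsule measurable, whereas persistent YFP adds to the 488 signal and could place the transporter in rods that lack it.

Which reporters persist has to be learned by observation. Rod YFP and DsRed can remain fluorescent after boiling that quenches GFP, and even after lithium borohydride, so green rod labelling may contain no antibody signal at all. The explanation is unknown, and results are mixed across laboratories. Choose Alexa Fluor 647, with a no-primary control from the same line. Check unstained sections before and after heating at the intended exposure, and release the green channel only if they fall to the level of a heated non-transgenic sibling.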